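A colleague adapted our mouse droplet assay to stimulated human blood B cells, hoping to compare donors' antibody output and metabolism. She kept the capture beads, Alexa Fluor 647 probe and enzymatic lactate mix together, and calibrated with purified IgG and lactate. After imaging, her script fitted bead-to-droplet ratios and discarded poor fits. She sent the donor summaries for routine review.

**Review:** The calibration leaves out the cells, which matters here. Mouse B cells exposed to lactate mix can wipe out this dye's signal across a droplet. Whether human cells do so is unknown, but discarding poor fits could silently remove high lactate producers.

Please run strongly stimulated donor cells with and without the mix, imaging every ten minutes. For each occupied droplet, subtract its lowest later whole-droplet intensity from its starting intensity, and express the difference as a percentage of the start. Flag values exceeding the no-mix median by more than three standard deviations, including droplets the script rejected.

Check tracking, nearby empty droplets and lactate-spiked cell-free mix for other explanations. As a diagnostic only, see whether about 10 mM N-acetylcysteine, given 30 minutes beforehand and during imaging, prevents the decline.

List each donor's flagged fraction, with IgG marked unmeasurable. Compare retained cells' secretor frequency and rates with the no-mix results, and use the latter for donor IgG summaries if fading is widespread.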